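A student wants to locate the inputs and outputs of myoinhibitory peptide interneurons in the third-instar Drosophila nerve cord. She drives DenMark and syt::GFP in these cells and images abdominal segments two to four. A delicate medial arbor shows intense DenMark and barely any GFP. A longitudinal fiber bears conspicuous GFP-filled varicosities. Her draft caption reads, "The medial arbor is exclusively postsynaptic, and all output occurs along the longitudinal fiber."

**1. Do the varicosities show that medial output would have been detected?**

They do not. Peptides are packaged in dense-core vesicles and classical transmitters in small clear ones, often in different branches. Because syt::GFP can largely accompany the peptide, it can light up varicosities while missing medial synapses. Her images support medial input but leave medial output open.

**2. Which fluorescence experiments should follow, and how should she read them?**

She should first trace membrane-labeled single-cell clones, since intermingled neighbors can imitate one mixed arbor. The key experiment is then a regional comparison of nsyb::GFP, syt::GFP, peptide staining and a dendritic marker. DenMark or Dscam17.1::GFP will serve, whereas GFP::shal2 may omit delicate branches.

| Pattern | Suggested role |
|---|---|
| Dendritic marker and nsyb::GFP, without peptide | Input and synaptic output, even without syt::GFP |
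| Every marker | Input, synaptic output and peptide release |
| Peptide-rich varicosities, without dendritic marker | Peptide release, often non-synaptic |
| Dendritic marker only, with both reporters tested | Input |
| Weak, unbroken label in primary neurites | Transport |

**3. What would settle the caption, and what would remain uncertain?**

She needs serial-section immunogold electron microscopy of the medial arbor, including segments between varicosities. An output is a labeled profile with clustered clear vesicles or a dense bar opposite a postsynaptic thickening. Classic T-bars may be scarce. An active-zone reporter offers an interim check, though it is unvalidated here.

Should her antibody fail on sections, she can express a peptide with a reliable antibody, provided its native projections are distinguishable. Treatment with 0.4% tannic acid for 30 minutes before fixation captures exocytosis.

Peptide-poor profiles often escape labeling, so a handful of synapses would establish output without measuring its share. She also should not presume the answer. The reporter preferences are inferred from one cell class, and some peptidergic interneurons appear well polarized.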